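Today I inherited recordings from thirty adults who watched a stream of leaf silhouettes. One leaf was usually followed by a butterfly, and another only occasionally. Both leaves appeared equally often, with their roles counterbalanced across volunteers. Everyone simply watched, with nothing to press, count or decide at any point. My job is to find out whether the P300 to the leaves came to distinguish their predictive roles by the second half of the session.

Could this amplitude reflect getting ready to respond? That worry arises in speeded tasks, where knowledgeable people exploit a cue only sometimes. There I would compare cues at equal response times, and fast against slow trials within one cue, checking for myself because published findings are mixed.

These volunteers only watched, though. They had no response to prepare, so there is no mixture of fast and slow responses to untangle. I'll subtract the weak predictor's average from the strong predictor's for each person's second half, and report the group difference with its confidence interval.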